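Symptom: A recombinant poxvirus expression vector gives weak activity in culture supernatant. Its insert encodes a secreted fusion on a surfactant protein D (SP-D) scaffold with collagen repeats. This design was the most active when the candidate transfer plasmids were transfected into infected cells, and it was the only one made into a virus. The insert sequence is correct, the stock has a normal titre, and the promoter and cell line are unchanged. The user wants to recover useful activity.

The usual first response is to repeat the plasmid screen. It may well return the same winner, because it does not measure expression from the viral genome. Collagen-containing SP-D fusions can be made well from plasmid and poorly by a recombinant, even with identical cassettes and cells. Building the runner-up may not help if it also contains collagen.

The main remedy is to build a collagen-free virus and compare the recombinants directly.

1. Make sure the screen covers several collagen lengths, including none, with and without a flexible linker between the coiled coil and functional domain. Keep the N-terminal peptide and coiled coil, which support oligomerisation.
2. Shortlist two or three active, structurally different designs. Include the best collagen-free one even if it ranked lower.
3. Build the missing viruses in parallel, verify their sequences and titre them.
4. Infect production cells side by side with the old and new viruses, matching multiplicity of infection and harvest time.
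5. Titrate these supernatants alongside saved screening samples. Score the dilution factor giving a fixed, unsaturated signal, and compare ratios between designs in each setting.
6. Run a reducing immunoblot of the supernatants against a shared epitope. A weak band indicates low yield, while a normal band with little activity suggests poor function or assembly. Non-reducing blots show only those multimers held by disulfides.
7. Keep the recombinant with the best reproducible activity per volume, after confirming that it replicates like the empty vector.

The cause of this reversal is unknown, and the evidence is limited to one fusion partner in Copenhagen-strain vaccinia with HeLa cells. Steps 4 to 6 will show whether it explains your problem. Next time, build the collagen-free virus alongside the winner from the start.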